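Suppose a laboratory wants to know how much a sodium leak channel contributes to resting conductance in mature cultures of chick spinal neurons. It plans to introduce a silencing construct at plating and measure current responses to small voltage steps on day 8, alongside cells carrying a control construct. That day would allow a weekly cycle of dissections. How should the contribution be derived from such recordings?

The usual calculation subtracts knockdown from control conductance on one day, which silently treats the answer as independent of culture age.

In a simple model, control conductance at age t is B(t) + C(t), where C belongs to the target and B to everything else. Removing a fraction f(t) of the target, with B unaffected, leaves a gap of f(t) × C(t). Age matching cancels B, but both remaining factors can change. If the target's contribution rises as neurons mature, even complete silencing will give a small early gap.

Such understatement occurs with DPP6 knockdown in mouse cerebellar granule cultures, where the effect is much greater at two weeks than at 8–10 days. Chick spinal neurons need not share that schedule, so measure the gap twice. In sister cultures from one dissection, record about ten control and ten knockdown cells at days 8–10, and again at days 14–18.

Adopt the weekly cycle only if the gap and control conductance are both similar across ages. Should the gap enlarge or the controls move, try days 14–18 first.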